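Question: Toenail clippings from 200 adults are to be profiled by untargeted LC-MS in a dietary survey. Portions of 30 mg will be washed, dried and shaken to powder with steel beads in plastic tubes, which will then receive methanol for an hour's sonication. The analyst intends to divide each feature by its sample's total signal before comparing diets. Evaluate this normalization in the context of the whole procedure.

Model answer: Dividing by total signal assumes that the total belongs to the specimen, yet this extraction takes place inside a vessel that has just been used for grinding. When something hard roughens something softer, a solvent can carry material from the damaged surface into the measurement.

With hair, steel beads scratch plastic tubes and organic solvent extracts contaminants, even from high-quality ones. Nail is also hard and dry, so the same should be suspected, although the size of the effect is unknown. Contaminants would inflate the denominator, making metabolites look scarcer in the most worn tubes. They could also suppress individual signals, which no common divisor repairs, and so hide dietary differences.

To test this, compare feature counts and total signal in blanks extracted in milled tubes with those in mock-transfer blanks. Leaching should make the former higher. For the survey, move the dry nail powder into clean, tared tubes before adding methanol, leaving the beads behind and avoiding scraping or rinsing. Weigh what arrives and normalize to that mass, which accounts for the lost powder.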